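Showing that a test detects one version of something tells you little about its other versions. Take antibodies to gp41, a piece of HIV's envelope protein. On a blot they can light up the free piece, yet miss what is probably the uncut precursor, even though that contains gp41. The reason is unknown.

Or take sheep infected with a cousin of classical swine fever virus. Their antibodies can neutralise one swine fever genotype and barely touch another, perhaps because the surfaces vary. Choose the wrong representative for your test and you misname the infection. Both times, the target is there and the test looks past it.

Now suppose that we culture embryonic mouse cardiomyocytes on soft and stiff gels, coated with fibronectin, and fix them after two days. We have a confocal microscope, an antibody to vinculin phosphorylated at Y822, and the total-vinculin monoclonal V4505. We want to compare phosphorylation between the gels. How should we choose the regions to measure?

You may want the general stain to show you where the modified protein can be. But then any version it fails to bind disappears from your analysis. Think of V4505 as the gp41 antibodies or the unlucky reference virus. If it misses a phosphorylated pool, movement into that pool will look like lost phosphorylation.

We have grounds for suspicion. In fixed developing mouse heart, pY822 is largely in cytoplasmic puncta that V4505 and V9131 don't label, possibly because its shape differs. Cultures may behave differently, so check.

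Measure whole alpha-actinin-positive cells in single planes, and locate junctions with N-cadherin. On each gel, test any unmatched puncta in non-phosphorylatable Y822F cells or, less conclusively, with phosphatase and a second phospho-antibody. Keep signal that passes, whether or not V4505 labels it.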